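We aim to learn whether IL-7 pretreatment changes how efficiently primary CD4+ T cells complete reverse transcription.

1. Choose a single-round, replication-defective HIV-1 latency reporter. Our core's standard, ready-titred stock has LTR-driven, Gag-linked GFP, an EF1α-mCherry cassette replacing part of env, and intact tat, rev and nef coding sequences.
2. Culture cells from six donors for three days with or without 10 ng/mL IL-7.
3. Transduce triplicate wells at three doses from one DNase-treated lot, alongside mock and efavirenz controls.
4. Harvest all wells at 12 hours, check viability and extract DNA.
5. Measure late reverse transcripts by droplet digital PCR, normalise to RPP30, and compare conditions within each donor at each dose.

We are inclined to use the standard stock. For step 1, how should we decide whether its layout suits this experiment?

The readout is viral DNA at 12 hours, so I only need the layout to behave until reverse transcription ends. GFP, mCherry and newly made Tat, Rev and Nef appear mainly after integration, too late to matter much here. Nef from the producer cells could affect the particles, as could the Gag-linked GFP, but both arms receive the same lot. Carried-over plasmid could mimic late transcripts, but DNase reduces it and the efavirenz wells reveal what remains. Nor do I expect the inserts to disturb a usual late amplicon, which runs from U5 into the leader upstream of gag.

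The disrupted env gives me more pause, because it means the envelope was supplied separately, and the outline doesn't say which one. Core stocks commonly carry VSV-G and are titred on a permissive cell line. Resting CD4+ T cells have little of its main receptor, the LDL receptor, so that titre may say little about entry into these cells. Three days of IL-7 could also change uptake. An HIV envelope wouldn't necessarily remove that difference, since IL-7 can raise CXCR4.

That matters when I reach step 5. Late transcripts per RPP30 reflect both how many particles entered and what fraction finished copying. If IL-7 doubled entry and left completion untouched, I would expect roughly twice the signal at all three doses, with perfectly clean controls. Pairing within donors wouldn't expose this. The ratio of late to early products would largely separate the two explanations, and it can come from the same DNA.

I am fairly confident that the layout suits the experiment, and I would use the standard stock, since rearranging its reporters would solve none of this. I would take two precautions. First, I would ask which envelope it carries and, if it is VSV-G, confirm that untreated cells from one donor give late products clearly above the efavirenz background. Second, I would add an early R-U5 assay and judge completion by the ratio of late to early copies.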